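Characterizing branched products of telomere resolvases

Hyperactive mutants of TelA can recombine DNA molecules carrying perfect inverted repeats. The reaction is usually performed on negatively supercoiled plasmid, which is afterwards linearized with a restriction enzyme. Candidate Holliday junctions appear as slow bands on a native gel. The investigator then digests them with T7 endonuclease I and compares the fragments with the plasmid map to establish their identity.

Most investigators begin by assuming that two opposing strands will be cut, leaving two arms in each fragment. Here the fragments average about half that predicted length. Single arms predominate even after mild digestion, as though all four strands had been severed.

To assign the gel, measure the distances a and b from the repeat centre to the DNA ends. Expect the principal bands at a and b, with the shorter staining less strongly. Expect secondary bands at a + b, 2a and 2b, the last two reflecting joined like arms.

Digest each slow species after purification, since substrate obscures a + b. Include untreated junction to exclude ordinary telomere resolution products, and digested unreacted linear substrate to exclude cleavage of the site. When both controls are clean, release of arms is consistent with a junction.

Central asymmetry is an unreliable remedy. One asymmetric position changes little, while three can give either pattern. Where pairing orientation matters, try less nuclease and a time course.

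These expectations rest on qualitative evidence from one system, and overdigestion remains possible. Ordinary asymmetric junctions still call for the two-strand prediction.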